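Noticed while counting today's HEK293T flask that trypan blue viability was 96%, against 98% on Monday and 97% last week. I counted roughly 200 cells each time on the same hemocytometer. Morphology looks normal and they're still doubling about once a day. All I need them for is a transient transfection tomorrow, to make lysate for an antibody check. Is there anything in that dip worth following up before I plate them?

No, go ahead and plate them. With 200 cells counted, 98% versus 96% is four blue cells versus eight, which is well within counting noise. Normal morphology and daily doubling also tell you that the culture is healthy.

Seed them to be about 70 to 80% confluent at transfection tomorrow. Around 600,000 to 800,000 cells per well of a six-well plate usually does it. Include an untransfected or empty-vector well so you have a negative lysate for the antibody check, and harvest 24 to 48 hours after transfection.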